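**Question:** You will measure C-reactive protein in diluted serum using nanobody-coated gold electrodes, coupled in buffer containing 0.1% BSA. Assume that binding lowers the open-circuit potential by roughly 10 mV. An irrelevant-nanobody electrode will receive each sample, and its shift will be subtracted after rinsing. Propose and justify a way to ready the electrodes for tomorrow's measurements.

**Model answer:** The comparison standard undergoes the same exposure as the sensor, so any response peculiar to it will be mistaken for an effect. Similarly, in DNA-binding maps, a mutation that boosts the control enzyme's signal makes unchanged binding appear lost. Here, a control rising a few millivolts would substantially exaggerate the analyte response.

Despite BSA, nanobody controls can shift after contact with proteins that rinse away. This unexplained effect is invisible in buffer blanks. I would therefore condition all electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS, rinse, incubate in blank buffer for 15 minutes, and rinse and record baselines in 0.001× PBS. Spare controls should stay flat in analyte-free serum and across the analyte range, while sensors should retain their response.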